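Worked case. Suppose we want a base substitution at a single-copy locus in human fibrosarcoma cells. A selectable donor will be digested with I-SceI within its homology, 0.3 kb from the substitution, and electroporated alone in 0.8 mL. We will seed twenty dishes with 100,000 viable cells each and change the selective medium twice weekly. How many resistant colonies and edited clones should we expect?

Notice that the donor is made reactive before it has been delivered. It is natural to count only the benefit of free ends, but a molecule must also arrive intact, and those ends probably make it easier to destroy. An estimate that ignores this will be too generous, leaving us with too few dishes.

The size of the penalty has to be known from experience. In this system, pre-cut donor integrates at about 0.00035 per viable cell, against 0.001 for circular donor cleaved after entry. Our two million cells should thus give about 700 resistant colonies, quite possibly with none targeted.

Intracellular cleavage would give about 2,000 colonies, of which roughly one to eight should be targeted. Even then, only about a fifth would keep a substitution so near the break. At a little over 1 kb, about two thirds may keep it, although these retention estimates are rough.

We should therefore rebuild the donor with the cut about 1 kb from the substitution and homology on both sides. Deliver 10 micrograms uncut, with 13 micrograms of nuclear-localized I-SceI expression plasmid. Assuming one targeted clone per thousand colonies, each dish gives 100 × 0.001 × 2/3, or about 0.07 edited clones. For an expected three, allow about 45 dishes, and adjust after a pilot.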